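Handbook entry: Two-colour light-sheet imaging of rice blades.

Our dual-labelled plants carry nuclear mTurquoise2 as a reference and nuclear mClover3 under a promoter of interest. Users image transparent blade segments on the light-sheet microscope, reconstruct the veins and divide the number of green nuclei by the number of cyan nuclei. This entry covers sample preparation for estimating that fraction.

1. Prepare for the more demanding protein. Fixing for 1.5 hours carries mTurquoise2, mKOκ and tdTomato through ClearSee, but mClover3 can fade, lowering your fraction while the reference looks healthy.
2. Scrape the wet adaxial face two or three times with a razor, sparing the target cells. This probably helps fixative enter.
3. Fix 5 mm segments for three hours, because mClover3 needs the extra time as well as scraping. Use fresh 4% formaldehyde plus 0.1% Silwet L-77 at room temperature under vacuum. Vent and reapply five times, then every 15 minutes, to aid infiltration.
4. Remove fixative with two one-minute rinses in phosphate-buffered saline.
5. Rock in ClearSee, renewed every one to three days. Young blades take four days, while older ones need up to four weeks.
6. Do not substitute mNeonGreen, which survives poorly despite scraping or overnight fixation.
7. Validate before counting, because this guidance is only qualitative. Image live scraped, newly fixed and cleared portions of a positive blade at matched depth and settings, with wild type for background. If shallow green nuclei fade, revisit steps 2 and 3.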